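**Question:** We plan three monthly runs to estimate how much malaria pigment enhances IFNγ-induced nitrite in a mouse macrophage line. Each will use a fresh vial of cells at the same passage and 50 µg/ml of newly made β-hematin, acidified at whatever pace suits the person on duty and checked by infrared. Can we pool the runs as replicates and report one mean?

**Best answer:** Drift with passage would be most people's worry, but your matched vials deal with it. What goes unmatched is the step that forms the particles. When precipitation speed varies, grain size tends to follow, and a constant weight stops being a constant stimulus.

A hurried colleague is likely to make aggregated nanocrystals, and a patient one something nearer parasite size. Both pass infrared. The former give around threefold enhancement and the latter around twofold, probably because small crystals expose more surface. Your mean would partly record the duty roster, and you would mistake batch differences for biological scatter.

Pool only batches of verified size, since averaging won't remove the excess potency of nanocrystals. Have everyone stir during dissolution and a 20-minute dropwise acidification, then anneal unstirred at 70°C for 18 hours. Electron micrographs should show 0.8–1.0 µm crystals. The (031) and (131) Cu Kα diffraction peaks should be about 0.3° wide at half maximum, allowing for instrument broadening. Remake anything near 0.8°. Even then, natural pigment can be more stimulatory than synthetic, so include it at equal heme doses before calling your mean high or low.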